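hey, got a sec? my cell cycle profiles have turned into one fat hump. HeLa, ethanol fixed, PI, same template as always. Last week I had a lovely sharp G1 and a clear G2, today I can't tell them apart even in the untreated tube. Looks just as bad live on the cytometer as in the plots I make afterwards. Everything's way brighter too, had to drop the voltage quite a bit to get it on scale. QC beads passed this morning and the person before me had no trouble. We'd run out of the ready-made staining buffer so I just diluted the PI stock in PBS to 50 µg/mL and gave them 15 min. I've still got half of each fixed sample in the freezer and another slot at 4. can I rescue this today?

Yes, very probably. Your ready-made buffer almost certainly contained RNase, and PI in plain PBS stains RNA too, which would explain both the brightness and the hump. Your fixed cells should be fine.

1. Spin the reserved cells at about 500 to 800 g for five minutes and wash twice in PBS to remove the ethanol.
2. Resuspend at about a million cells per mL in PBS with 50 µg/mL PI and 100 µg/mL DNase-free RNase A, plus 0.1% Triton X-100 if handy. The RNase A stock from a miniprep kit will do.
3. Incubate for 30 minutes at 37 °C in the dark, then filter.
4. Return to last week's voltage and run at low flow on a linear scale, gating singlets by area against width.

If you have any of today's stained untreated tube left, add RNase to it now and run it first. The signal should fall and the G1 and G2 peaks reappear, which confirms the cause and means the other leftover tubes can be rescued too.

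If it's still broad, add RNase from a different stock, give it another 30 minutes and recheck your PI dilution. Hold back some fixed cells if you can spare them, as they'll keep for weeks at −20 °C while you reorder the usual buffer.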